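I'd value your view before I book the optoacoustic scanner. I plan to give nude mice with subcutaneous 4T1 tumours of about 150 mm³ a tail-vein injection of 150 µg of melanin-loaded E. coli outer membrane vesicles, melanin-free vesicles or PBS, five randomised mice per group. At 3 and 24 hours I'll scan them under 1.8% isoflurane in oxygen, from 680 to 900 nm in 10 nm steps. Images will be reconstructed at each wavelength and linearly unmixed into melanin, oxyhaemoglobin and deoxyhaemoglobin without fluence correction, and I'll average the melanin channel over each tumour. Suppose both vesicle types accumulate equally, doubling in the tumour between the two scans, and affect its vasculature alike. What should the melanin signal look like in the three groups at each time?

Melanin and deoxyhaemoglobin both absorb less towards 900 nm, so hypoxic tumour blood could leak into the melanin channel. However, deoxyhaemoglobin is fitted explicitly, and 23 wavelengths resolve its distinctive feature near 760 nm. Uncorrected fluence will distort the spectra and leave some false melanin, but this could mimic delivery only if it differed substantially between the vesicle groups. With matched tumours, breathing gas and vascular effects, it should be largely shared.

A related concern is that vesicle endotoxin can cause tumour congestion or haemorrhage, especially by 24 hours. This could shift the background appreciably relative to PBS, making the melanin-free vesicles the proper reference. Added blood and melanin also attenuate light, which could compress the measured increase, although it is unlikely to erase it in superficial tumours about 6 to 7 mm across.

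The melanin-loaded group should therefore give the highest signal at both times, rising from 3 to 24 hours. PBS should give a roughly steady, probably nonzero background. Melanin-free vesicles should lie near that background, with any shift reflecting vascular changes, since the vesicles themselves absorb negligibly. The loaded-minus-melanin-free difference should roughly double, perhaps a little less, while the raw signal need not double because it includes background. The plan supports that relative comparison, and the scanner can be booked.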